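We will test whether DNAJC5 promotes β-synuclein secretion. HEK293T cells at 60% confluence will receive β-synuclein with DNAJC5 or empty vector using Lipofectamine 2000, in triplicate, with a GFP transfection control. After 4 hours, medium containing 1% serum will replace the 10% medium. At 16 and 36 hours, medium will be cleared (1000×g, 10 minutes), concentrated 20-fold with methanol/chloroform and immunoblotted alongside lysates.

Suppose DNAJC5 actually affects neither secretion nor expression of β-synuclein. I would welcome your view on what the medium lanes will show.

Several of your steps could put β-synuclein into the medium without secretion. Lipofectamine injures some cells, low serum adds stress, and changing medium can dislodge HEK293T cells. The 1000×g spin removes cells but leaves protein that has already leaked. Both arms share these treatments, however, so a false increase would require DNAJC5 itself to cause appreciably more lysis. That is unlikely with a four-hour transfection in these tolerant cells. GFP will not measure leakage, so medium LDH or tubulin would be a useful check at 36 hours.

Methanol/chloroform also precipitates serum proteins. A 20-fold concentrate of 1% serum contains roughly 7 mg/mL protein, which can distort heavily loaded lanes. Most is albumin, which runs well above β-synuclein and is equal in both arms.

Finally, blot washes can strip small synucleins from the membrane. This could weaken an already faint band, but would not favour either arm. Briefly fixing the membrane with dilute paraformaldehyde helps if sensitivity is limiting.

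You should see similar β-synuclein signals with DNAJC5 and empty vector at each time point. Expect a weak band at roughly 17 to 19 kDa if untagged, perhaps barely detectable at 16 hours and stronger at 36 hours as basal release and minor leakage accumulate. The lysates should show strong, matching bands.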